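## An untilted map can hide the mechanism

In simulated retinal ganglion cells, direction selectivity built from differences in input receptive field size or surround leaves no distinctive feature in the postsynaptic bar-noise voltage map. Searching for a space-time tilt reveals excitatory center kinetic gradients but misses these mechanisms. Optimized differences in excitatory center size or orientation give subthreshold selectivity indices around 20%, nearly matching kinetics. Surround differences alone give less, while center and surround sizes together give nearly 30%. Map individual inputs instead, which reveals differences the postsynaptic map misses.

Expect no distinctive feature from differences in inhibitory strength, size or kinetics either.

Summing overlapping inputs may hide their spatial differences, or averaged somatic voltage may simply be an insensitive readout. Mapping inputs bypasses both problems.

## Map the inputs

Find the preferred direction, then record individual inputs, for example by imaging glutamate release. Keep regions small to avoid merging terminals.

Workable settings in simulation are independent black or white bars, 20 µm wide, updated every 20–200 ms. Orient them perpendicular to the preferred axis, adding other orientations to separate size from elongation. Record until split-half estimates agree.

Average responses after bar onset in 20 ms bins. Read kinetics at the central position, and the spatial profile at the response peak. Regress each property against position along the preferred axis, accounting for cell and animal. If only excitatory center size varies, expect matching full-field flash responses but longer motion responses where preferred motion exits.

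To test whether a gradient matters, first try summing the fitted inputs to predict held-out motion responses. Compute selectivity as ΣR(θ)cos(θ)/ΣR(θ), where R is peak response and θ is the angle from the preferred direction. If predictions match, equalize one property at a time to estimate its contribution.

## How far this holds

The blind spot holds qualitatively for ON responses in optimized feedforward ganglion cell models. Check before assuming it extends to orientation mechanisms, voltage clamp or other neurons. Spatial mechanisms also work in cortical models, but fail in minimal models with linear release and no surround. Postsynaptic mapping remains right for detecting an excitatory center kinetic gradient, though spatial gradients can coexist with one.

If you work in tissue, first record entry-side and exit-side inputs in a few cells during bar noise and flashes. Compare differences in width, surround and kinetics against repeat variability to see whether your recordings resolve them.

Matching excitatory fields leave inhibition, synaptic weights and already tuned inputs to examine. By default, map individual inputs in both space and time, and never rule out an input-based mechanism from an untilted postsynaptic map.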